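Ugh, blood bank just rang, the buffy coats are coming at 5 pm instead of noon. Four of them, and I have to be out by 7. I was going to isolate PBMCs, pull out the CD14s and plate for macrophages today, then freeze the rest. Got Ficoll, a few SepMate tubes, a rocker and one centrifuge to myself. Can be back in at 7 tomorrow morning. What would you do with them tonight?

I'd hold them overnight and start at 7. Four buffies won't get through Ficoll, selection and freezing in two hours, and next-morning monocytes generally make good macrophages.

1. Leave the bags sealed at room temperature, rocking gently. Avoid the fridge, which worsens clumping and granulocyte carryover.
2. Tonight, label tubes, chill your selection buffer and leave the Ficoll out, away from light.
3. Tomorrow, dilute at least 1:1 in PBS with 2 mM EDTA and spin over Ficoll at 400 g for 30 minutes, brake off. A few SepMates won't cover four donors, so use ordinary tubes throughout.
4. Add a 10 minute wash at 200 g to remove platelets, then select, plate and freeze.

Expect slightly lower yields, check CD14 purity and note the hold time for comparison with same-day preps.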